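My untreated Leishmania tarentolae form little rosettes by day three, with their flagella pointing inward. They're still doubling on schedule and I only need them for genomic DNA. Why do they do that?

Rosettes are normal in Leishmania promastigote cultures, including L. tarentolae, and flagella pointing inward is the classic arrangement. With doubling on schedule, nothing needs fixing.

They probably form in two ways. Daughter cells can stay together at their flagellar ends after division, and the flagellum is also an adhesive organelle, used to attach inside the sand fly, so cells that meet tend to stick there. Both put the flagella in the centre with the bodies radiating out. They become more obvious around day three as density rises, especially in static flasks. Whether rosettes have a biological function of their own is less settled.

They won't harm your genomic DNA, so go ahead with the prep:

1. Harvest in late log or early stationary phase. Pipette a sample up and down before counting, since rosettes make counts read low.

2. Pellet about 10^8 cells at 2,000 g for 5 to 10 minutes and wash once in PBS. That should give several micrograms of DNA, but check your column's capacity if you use a kit.

3. Resuspend the pellet completely before adding lysis buffer, so it doesn't form a gummy lump, and include proteinase K and RNase A.

If you aren't extracting that day, the washed, drained pellet keeps well at -20 or -80 °C.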